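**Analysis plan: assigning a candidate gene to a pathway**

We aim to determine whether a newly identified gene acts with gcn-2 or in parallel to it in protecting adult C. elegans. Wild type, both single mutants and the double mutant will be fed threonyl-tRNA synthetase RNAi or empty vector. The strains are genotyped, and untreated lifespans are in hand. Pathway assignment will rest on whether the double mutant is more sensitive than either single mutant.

Assignment will proceed only under partial knockdown, because severe depletion can kill all genotypes equally quickly and mimic a shared pathway. We will pilot 0.1, 0.25 and 1 mM IPTG, seeking a wild-type lifespan reduction near 15–20%. As this benchmark is provisional, two mild doses will be analyzed. Sensitivity will be 1 − (mean RNAi lifespan / mean lifespan on equally induced vector), accompanied by log-rank comparisons of treated strains. If the strains die early and together, we will lower induction and repeat before interpreting the double mutant.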